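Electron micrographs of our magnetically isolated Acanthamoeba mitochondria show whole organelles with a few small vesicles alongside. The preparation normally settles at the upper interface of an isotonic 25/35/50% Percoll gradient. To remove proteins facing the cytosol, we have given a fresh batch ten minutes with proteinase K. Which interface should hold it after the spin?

Each cluster settles according to its total mass divided by its total volume. If attached light vesicles occupy a volume fraction f, then

cluster density = mitochondrial density − f × (mitochondrial density − vesicle density).

Beads can be ignored because they do not alter the interface reached. Severing protein links shrinks f, so density rises although hardly any protein disappears. With layers only about 0.01 to 0.02 g/mL apart, intact mitochondria can drop a whole step. Plan to collect at 35%/50%.

This mechanism remains an inference, so run an untreated tube and assay both interfaces.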